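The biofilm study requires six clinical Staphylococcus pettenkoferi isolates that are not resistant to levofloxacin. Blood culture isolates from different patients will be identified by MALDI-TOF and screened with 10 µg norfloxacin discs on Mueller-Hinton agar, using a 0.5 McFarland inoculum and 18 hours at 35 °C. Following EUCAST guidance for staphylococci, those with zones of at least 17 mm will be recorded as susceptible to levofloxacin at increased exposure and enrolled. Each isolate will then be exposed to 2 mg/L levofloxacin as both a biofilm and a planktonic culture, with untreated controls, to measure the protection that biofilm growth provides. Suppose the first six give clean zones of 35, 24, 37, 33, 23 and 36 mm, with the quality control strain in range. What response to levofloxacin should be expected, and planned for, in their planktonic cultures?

All six zones clear 17 mm, but they fall into two groups, with four at 33 to 37 mm and two at 23 and 24 mm. A gap of nine millimetres is well beyond ordinary reading error. The quality control strain is in range and the edges are clean, so poor discs, faulty agar or mixed cultures are unlikely explanations. Slow growth can enlarge zones, which might flatter this species generally, but it gives me no reason to trust the smaller two.

The simplest reading is that the four large zones represent the wild type and the other two isolates have acquired reduced quinolone susceptibility. The cutoff is shared across staphylococci and rests mainly on commoner species. If normal S. pettenkoferi gives about 35 mm, an isolate could lose considerable susceptibility and still pass. Norfloxacin is also only a proxy. Efflux might affect it more than levofloxacin, leaving these two treatable, whereas a gyrase mutation could affect levofloxacin more than the screen suggests. Six zones cannot tell me which applies.

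My exposure leaves little room for that uncertainty. Wild-type staphylococci usually have levofloxacin MICs around 0.25 mg/L, so 2 mg/L should inhibit them comfortably. An eightfold to sixteenfold rise would put the MIC at or above my test concentration. Those planktonic cultures could then survive or grow, and with little killing in either state, biofilm would appear to offer little protection. Untreated controls would expose the weak response, but only after I had spent a third of the study on unsuitable isolates.

I expect strong inhibition, and probably substantial killing, in the four isolates with large zones. For the other two, I will plan for poor killing or outright growth, although I am much surer that they differ than that they are resistant. Before enrolling any, I will measure levofloxacin MICs for all six by broth microdilution, which costs about a day, and screen spare isolates so that I can replace any above the resistance breakpoint of 1 mg/L.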